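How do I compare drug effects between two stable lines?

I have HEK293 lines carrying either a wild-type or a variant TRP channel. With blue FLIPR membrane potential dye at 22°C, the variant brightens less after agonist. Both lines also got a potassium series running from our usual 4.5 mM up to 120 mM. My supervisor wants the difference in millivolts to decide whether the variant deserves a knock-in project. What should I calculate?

Calibrate each preparation separately, because unequal scaling errors could create your entire difference. Remove background, normalise to baseline, and regress ln(F/F0) on ln(K/4.5). Drop concentrations of 10 mM or less and don't force the line through zero. This Nernst fit has slope −z, where z is the dye's apparent charge. Agonist responses follow from ΔV = (25.4 mV/|z|) × ln(F/F0).

Next, see whether both charges are close to −0.7. Magnitudes around 0.6–0.7 are reassuring. When potassium dominates the potential, you can come within roughly 10% of a clamp measurement, although that figure rests on little evidence.

However, HEK cells aren't reliably potassium-dominated, and your lines may have different leaks. A magnitude much lower than 0.6 could mean that one line depolarises less than Nernst predicts, so its responses get overstated by a factor of two or more. Get electrical confirmation before basing a knock-in on that calibration.

Don't try to cover the leak with literature permeabilities in Goldman-Hodgkin-Katz. Overstated Na⁺ and Cl⁻ contributions compress the voltage axis and shrink every response. Suspect that kind of compression whenever the magnitude is 1 or greater.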